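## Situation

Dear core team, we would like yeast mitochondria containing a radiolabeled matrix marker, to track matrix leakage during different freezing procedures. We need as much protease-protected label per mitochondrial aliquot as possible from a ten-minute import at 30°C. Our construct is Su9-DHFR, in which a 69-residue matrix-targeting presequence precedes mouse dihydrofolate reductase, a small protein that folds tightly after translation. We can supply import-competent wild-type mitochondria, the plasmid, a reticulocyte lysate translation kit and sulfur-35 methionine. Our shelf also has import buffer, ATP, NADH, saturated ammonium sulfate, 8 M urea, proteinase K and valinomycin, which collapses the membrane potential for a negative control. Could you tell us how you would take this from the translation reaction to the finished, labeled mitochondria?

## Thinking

The figure that matters to me is protected counts per aliquot, which depends on how much precursor I add, how much enters in ten minutes, and whether the surviving label is really inside.

My first worry is that tightly folded DHFR must unfold to enter. I could precipitate it with ammonium sulfate and dissolve it in urea, which helps when a presequence is too short to reach the import motor. But from what I know of this machinery, about fifty residues span both membranes. Sixty-nine should let matrix Hsp70 engage while DHFR is still folded outside, and Su9-DHFR is known to import readily from lysate at this temperature. Denaturation would probably gain little, while precipitation loses material and the necessary dilution of urea limits loading. I'll leave both reagents on the shelf.

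Could counts survive without import? Folded DHFR is fairly resistant to proteinase K, so digestion can release a labeled core outside the mitochondria. That core, like unincorporated methionine, would later look like leakage if carried over. This risk survives, and it calls for washing and a negative control read on a gel.

I am fairly confident, then, that direct import is the best route. I would translate with sulfur-35 methionine for about an hour at 30°C, add unlabeled methionine, and spin out ribosomes and aggregates. Fresh lysate would go in at roughly 10 to 20 percent of the volume, with mitochondria in import buffer containing 2 mM each of ATP and NADH. A small parallel sample would receive valinomycin beforehand.

After ten minutes at 30°C, I would chill both, digest with about 50 µg/mL proteinase K for fifteen minutes on ice, and stop with PMSF, which you would need to obtain. I would pellet the mitochondria and wash them twice in cold isotonic buffer. The gel should show a protected, mature-sized band that is essentially absent with valinomycin. With that seen in a sample, the main batch, resuspended gently and divided by equal mitochondrial protein straight after washing, is your material for the freezing comparison.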